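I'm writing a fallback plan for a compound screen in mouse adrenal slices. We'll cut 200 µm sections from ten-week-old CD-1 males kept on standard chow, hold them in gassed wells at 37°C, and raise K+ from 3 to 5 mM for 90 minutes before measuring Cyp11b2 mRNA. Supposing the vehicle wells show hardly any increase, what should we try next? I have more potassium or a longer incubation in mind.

Both options change the stimulus while keeping the source of tissue fixed. When an isolated preparation fails to do what the organ does in life, the trouble can lie with the animals it came from, and whole-body physiology may give no warning. You can then spend weeks adjusting conditions with no responsive sample to judge them against.

Mice of either sex make more aldosterone when fed extra potassium. In perifused C57BL/6 fragments, however, your stimulus gives about twice the Cyp11b2 mRNA in females and no measurable gain in males. That difference is unexplained and rests on little evidence, and CD-1 slices may behave otherwise. Still, sex would be my first suspect, and overlooking it could lead you to abandon perfectly good slices.

Try females before changing the dose or time, ideally in your very first pilot. Put about six of each sex on chow containing less than 0.02% potassium overnight. The established method includes this feeding, though no one has isolated its effect. Keep 5 mM for 90 minutes, with each animal's other gland sliced and held at 3 mM, and look for a shift of about one cycle without pooling the sexes. If only females respond, screen in females. Should the project require males, explore stronger or longer stimulation then, with female slices in every run as positive controls.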